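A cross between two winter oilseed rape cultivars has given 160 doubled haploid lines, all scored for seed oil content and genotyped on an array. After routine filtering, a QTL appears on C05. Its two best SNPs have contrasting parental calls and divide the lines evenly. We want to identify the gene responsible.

Consider what the array would report if one parent had replaced this C segment with a duplicate of its A counterpart. Half the lines would inherit the replacement. A strictly C-specific probe would fail in them and be filtered out. A less selective probe could read the A base and call it the alternative allele, giving 1:1 segregation and an accurate QTL position. An ordinary SNP predicts the same filtered data, so those data cannot justify going straight to allele comparison.

The explanations differ in what was discarded. Therefore, order all markers physically, seek a block failing in one parent and the same half of the lines, and compare oil content by block presence.

They also differ in available templates. Sanger sequence a product amplified from both subgenomes across diagnostic bases. An intact parent should give double peaks, and one lacking C should give only A peaks.

Finally, replacement doubles A. Long-read depth divided by the chromosome average, without secondary alignments, should approach zero for C and two for A, against zero and one for simple deletion.

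The probe behaviour is inferred rather than demonstrated, so let these checks decide.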